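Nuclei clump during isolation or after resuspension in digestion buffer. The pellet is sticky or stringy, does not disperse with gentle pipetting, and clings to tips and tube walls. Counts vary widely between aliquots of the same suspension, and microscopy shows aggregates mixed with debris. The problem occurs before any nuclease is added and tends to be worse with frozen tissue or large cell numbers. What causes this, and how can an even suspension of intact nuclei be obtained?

The usual cause is DNA leaking from ruptured nuclei and gluing the rest together. Freezing and crowding both worsen it.

1. Reduce damage. Keep everything cold, spin at 300 to 500 g for five minutes, and use wide-bore tips. Homogenise frozen tissue directly in cold buffer without thawing first.
2. Shorten lysis. Start with 0.1% NP-40 for five minutes, checking under the microscope.
3. Stabilise nuclei with 0.25 M sucrose and 3 mM magnesium chloride, or 0.5 mM spermidine and 0.15 mM spermine. Excess divalent cations promote aggregation, so add calcium only at digestion.
4. Dilute to a few million nuclei per mL, include 0.5% BSA, and strain through 40 µm mesh.

Inspect after each step to locate the damage. If debris persists, use a sucrose cushion. Discard stringy preparations, as DNase would compromise the chromatin.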